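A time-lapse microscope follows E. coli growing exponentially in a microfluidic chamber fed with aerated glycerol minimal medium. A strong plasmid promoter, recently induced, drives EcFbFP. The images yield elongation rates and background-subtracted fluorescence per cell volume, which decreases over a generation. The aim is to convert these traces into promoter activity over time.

Fluorescence concentration c rises through production p of flavin-loaded protein and falls through growth μ and degradation k, so dc/dt = p − (μ + k)c. Writing s for the slope of ln(c) gives c(μ + s) = p − kc. The traces therefore reveal only net production. Abundant EcFbFP suffers degradation in such medium and may outrun its flavin supply, so c can drop with transcription unchanged. To separate these causes, change only the reporter. Image iLOV, the preferred substitute, alongside a YFP benchmark under identical conditions, and assign a trend to the promoter only when YFP reproduces it.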